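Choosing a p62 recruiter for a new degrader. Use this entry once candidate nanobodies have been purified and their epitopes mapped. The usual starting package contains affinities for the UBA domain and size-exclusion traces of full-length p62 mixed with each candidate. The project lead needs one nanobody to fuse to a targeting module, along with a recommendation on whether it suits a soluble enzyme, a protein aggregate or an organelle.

Picking the tightest binder could deliver a degrader that fails on soluble cargo. A UBA nanobody can disrupt p62 oligomers despite an intact PB1 domain, removing the clustering of LC3-interacting motifs that capture requires. Rank candidates by their effect on assembly first.

1. Run wild-type p62 and the assembly-defective K7A/D69A mutant separately. They bracket the likely shift, whereas globular standards misrepresent this partly disordered protein.

2. Titrate each nanobody against fixed p62, reaching an excess over subunits with free binder well above the dissociation constant. Low occupancy could hide disruption. Run binder alone to locate its peak.

3. Collect from the void through free binder, prioritizing the mutant's position and slightly earlier. Disassembly can far outweigh the added 13 kDa, so the complex may elute much later than p62 alone.

4. Check on gels that p62 leaving the void reappears at full length. This separates disassembly from precipitation and proteolysis. Matching the mutant does not establish monomers.

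5. Count large particles by negative-stain electron microscopy for independent confirmation.

6. Count p62 puncta in binder-expressing cells with and without bafilomycin A1. A decrease that persists under blockade argues against faster clearance, although ubiquitin competition could also explain it.

7. Test degraders on soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the targeting module to show that each reporter is degradable. Verify dependence on p62 and ATG5 to confirm the route.

8. Choose an assembly-preserving binder for soluble cargo. Consider a disruptive one for organelles or dense assemblies, which can cluster receptors themselves. Simply multimerizing a target may not suffice.

These expectations rest on one nanobody, and its mechanism and the required cargo density are unknown. Test every candidate, including those sharing a domain, and confirm the choice on the real target.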